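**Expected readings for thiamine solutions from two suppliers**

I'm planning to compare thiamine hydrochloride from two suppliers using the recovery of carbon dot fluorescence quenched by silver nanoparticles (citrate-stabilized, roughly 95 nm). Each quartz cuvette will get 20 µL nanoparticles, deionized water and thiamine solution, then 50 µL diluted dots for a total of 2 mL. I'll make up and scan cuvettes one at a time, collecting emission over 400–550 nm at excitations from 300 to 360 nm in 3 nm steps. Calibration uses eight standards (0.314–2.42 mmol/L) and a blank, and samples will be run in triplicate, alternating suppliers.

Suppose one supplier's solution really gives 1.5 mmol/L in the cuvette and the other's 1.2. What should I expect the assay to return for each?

Expect about 1.5 mmol/L for the first supplier and about 1.2 mmol/L for the second, within your replicate scatter. The first should give more fluorescence recovery and read roughly 25% higher after calibration.

Both concentrations lie well inside your standard range, and both solutions contain the same compound in the same medium as the standards. The raw intensities will differ by less than 25%, because the quenched dots already emit in the blank.

Thiamine may still be binding to or aggregating the silver during the first few minutes, and your 21 emission scans will take some time. To bias the result, though, that change would have to be sampled at different stages for different solutions. You prepare and scan each cuvette individually in the same sequence, so any given excitation wavelength is reached at about the same time after mixing. The calibration therefore includes whatever reaction has occurred by then, while alternating suppliers spreads slow instrument drift across both. Read standards and samples at the same excitation and emission wavelengths, and compare the triplicate means.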